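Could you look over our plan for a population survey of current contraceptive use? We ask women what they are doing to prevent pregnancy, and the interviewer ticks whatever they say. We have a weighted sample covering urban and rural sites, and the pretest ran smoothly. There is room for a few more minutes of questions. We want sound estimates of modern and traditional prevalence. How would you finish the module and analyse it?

Spend those minutes describing each method a woman has not mentioned and asking whether she uses it. Do this with everyone, whatever her first answer.

Above all, keep implants and injectables on that list. They seem too memorable to omit, yet asking by name can double their reported use in some settings. Prompting only for withdrawal and periodic abstinence could leave much modern use hidden.

Use "the past month" throughout, keep spontaneous and prompted answers in separate fields, and settle beforehand which methods are modern.

Then find the weighted change in three shares: modern only, traditional only and both. Add the first and third for the modern gain. The second alone is the traditional gain under most-effective-method coding, and I would expect it to be smaller. Add the second and third for the any-use traditional gain. Even then, modern gains may keep pace. Publish both, and confirm that the three changes sum to the fall in nonuse.

Experience elsewhere is mixed and prompts may invite overreporting, so pretest again, comparing each method's gain across sites and interviewers.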